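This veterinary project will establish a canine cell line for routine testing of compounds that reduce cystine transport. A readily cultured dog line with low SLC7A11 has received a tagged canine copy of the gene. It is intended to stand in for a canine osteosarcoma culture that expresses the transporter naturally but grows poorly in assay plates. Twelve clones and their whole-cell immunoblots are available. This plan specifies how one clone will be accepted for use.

Acceptance will depend on measured transport. Introduced SLC7A11 tends to give less uptake than an equal amount of native protein, even when expression is moderate, so an equal band could select a clone that is too weak. The proposed explanation is competition for SLC3A2, a partner that several transporters need for surface delivery.

Candidates must include clones with bands well above the osteosarcoma band. They will be tested alongside parental and osteosarcoma cells in an unstressed [14C]cystine assay, with linearity established by time course and specificity by knockout or erastin.

The selection statistic will be F = (sample counts minus background, per cell) / (parental counts minus background, per cell). We will accept a clone whose F agrees with the osteosarcoma value within assay variation, then compare their peroxide responses. Merely exceeding the parent is insufficient, and an intense band is no ground for rejection.

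The expected shortfall rests on a handful of tagged lines and may differ in dog cells. We will check it by comparing protein-normalised uptake with normalised band intensity.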